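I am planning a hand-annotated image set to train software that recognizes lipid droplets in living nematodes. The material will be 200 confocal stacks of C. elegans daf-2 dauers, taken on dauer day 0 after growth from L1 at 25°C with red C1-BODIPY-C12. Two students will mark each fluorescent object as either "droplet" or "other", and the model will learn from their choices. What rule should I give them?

A hasty annotation would put the brightest objects under "other", as gut granules, and train your software to miss real fat stores. In these newly formed dauers, bright objects are predominantly lipid droplets, so brightness is no reason to reject one. Before adding images from another stage, strain or staining protocol, compare those animals with a glo-4 version, which lacks gut granules, at the same stage and with identical dye and settings. A pattern that remains owes little to granules. For your current set, tell both students to mark the bright objects as "droplet".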